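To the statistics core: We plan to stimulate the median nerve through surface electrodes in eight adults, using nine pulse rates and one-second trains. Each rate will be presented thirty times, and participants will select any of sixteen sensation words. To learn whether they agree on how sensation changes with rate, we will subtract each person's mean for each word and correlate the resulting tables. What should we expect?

Your analysis lines up answers by label, although each respondent chooses what the labels mean. People can be quite consistent in their own usage and still differ from each other, so a change common to all of them gets scattered under several headings.

As the rate climbs, one participant may replace "knocking" with "vibrating" just where another replaces "twitching" with "prickling". Their tables will barely correlate. I can't say how far your participants' wording will differ, but I suspect a low figure, which could wrongly suggest that pulse rate has no consistent effect across people.

Word-level correlation can severely understate this kind of agreement. Your subtraction removes an overall fondness for a word, but leaves each change in its original column. Please correlate within-person distances, which don't depend on the words carrying the change.

Drop trials with no sensation and tabulate each participant's proportions. Run a separate principal component analysis for each, centring without standardising, and retain 95% of the variance. Calculate Euclidean distances between rates from the scores. Then take Pearson's r on the 36 unique distances for each pair of participants, excluding the zero diagonal, and report the mean with a confidence interval from jackknifing people.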